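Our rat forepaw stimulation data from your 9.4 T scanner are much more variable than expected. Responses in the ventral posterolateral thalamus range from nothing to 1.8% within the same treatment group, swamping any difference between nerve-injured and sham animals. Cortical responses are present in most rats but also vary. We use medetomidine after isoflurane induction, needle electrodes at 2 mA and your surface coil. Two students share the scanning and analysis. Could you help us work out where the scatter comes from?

I'd look first at the animals' physiological state, since the cortex varies too, and then at how the thalamic signal is measured. Start with the existing data by plotting thalamic against cortical amplitude, marking who scanned and who analysed each rat. If they rise and fall together, suspect sedation or stimulation. If the thalamus varies independently, suspect the analysis or coil.

Residual isoflurane suppresses responses, and medetomidine sedation changes over time, so check amplitude against minutes since induction. A usual regimen is 0.05 mg/kg subcutaneously followed by 0.1 mg/kg/h, halved for dexmedetomidine. Start functional runs at a fixed time, around 45 to 60 minutes after stopping isoflurane. Hold temperature at 37 °C and log breathing and oxygen saturation.

Needle placement changes what 2 mA delivers. Use the same interdigital spaces, confirm a digit twitch before and after scanning, and keep pulses constant, typically 0.3 ms at about 9 Hz. Stimulating the uninjured paw gives a useful reference.

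To test the analysis, have both students independently process the same six to eight rats, blind to group. The nucleus spans few voxels, so shifting an outline by one slice or picking the brightest voxels can change the answer greatly. If they disagree, use one script and one atlas mask, averaging all its voxels.

Surface coil sensitivity falls with depth, so also compare thalamic temporal signal-to-noise across rats. If the extreme values come from the noisiest scans, standardise coil position, shim over a volume including the thalamus, and average more runs. Send us two strong and two absent responders with their logs, and we can check the images and test the coil on a phantom.

If the source remains unclear, have each student scan the same three or four rats on separate days, and use that repeatability to plan group sizes. Give both students equal numbers of injured and sham animals from now on.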